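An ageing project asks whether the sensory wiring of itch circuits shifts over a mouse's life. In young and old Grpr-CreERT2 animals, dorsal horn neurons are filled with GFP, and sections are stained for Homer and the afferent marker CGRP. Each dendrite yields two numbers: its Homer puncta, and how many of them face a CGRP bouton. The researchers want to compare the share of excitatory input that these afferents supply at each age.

A synapse enters the data only if its marker is visible. Suppose the dendrites carry N excitatory synapses, of which a fraction f comes from CGRP afferents. Let Homer reveal these with probability a, and all others with probability b. Then:

Expected count = N[fa + (1 − f)b]

Observed fraction ≈ fa / [fa + (1 − f)b]

The count approaches N only when detection is nearly complete. On GRPR neurons it is not, because many synapses have barely detectable Homer. Neighbouring synapses still stain brightly and Homer1 mRNA is normal, so neither validates the count.

The fraction is unbiased only if a equals b, which is unknown. It could err in either direction, perhaps differently at each age. Counting more puncta changes neither probability, so the remedy is a better marker, Cre-dependent PSD95-tagRFP.

1. Deliver the tag with the fill, using about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP in 300 nl. Inject lumbar cord at 30–40 nl/min, 400 µm lateral and 300 µm deep.
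2. Give tamoxifen on day four or five, and perfuse with 4% formaldehyde around day 18.
3. Stain 60 µm sections for GFP and CGRP, keeping red free and adding Homer to a subset. Image at 63×/1.4 in 0.3–0.5 µm steps.
4. To keep selection independent of source, hide CGRP while marking tagRFP puncta on doubly labelled dendrites. In crowded fields, take one per 3 µm grid square by a fixed rule. Gather at least 100 per region, across several regions and sections per mouse.
5. Reveal CGRP and estimate f as apposed puncta divided by sampled puncta. If you sampled only the afferents' termination band, multiply by the share of all the cells' puncta lying there.

Complete detection by the tag is unproven, and extra PSD95 can alter synapses. At both ages, verify that most spines are tagged, that puncta face glutamatergic boutons, and that spine density matches fill-only controls.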